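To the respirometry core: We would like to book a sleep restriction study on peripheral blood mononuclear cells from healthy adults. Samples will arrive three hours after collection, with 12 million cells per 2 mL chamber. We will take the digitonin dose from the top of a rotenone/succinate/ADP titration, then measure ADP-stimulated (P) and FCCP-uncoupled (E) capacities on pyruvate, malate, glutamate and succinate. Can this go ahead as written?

Thank you for the details. One step assumes that the treatment giving the biggest early signal also leaves the sample fit for everything afterwards. That can fail unnoticed, since a maximum only tells you about the quantity you were watching.

You would be watching ADP-driven respiration, while also relying on the cells' later response to FCCP. In these cells the digitonin curve has two phases, and its top is an overdose that leaves E lower than P. The mechanism is unknown. You could end up attributing poor electron transfer to lost sleep when the preparation produced it.

Please book a calibration session first, using cells from rested donors with the same three-hour delay. We will give separate chambers 2, 3, 4, 5 or 6 µg per million cells along with pyruvate and malate, wait about 15 minutes, and add ADP, glutamate and succinate for P. We will then titrate FCCP for E, and subtract the rate remaining after rotenone and antimycin A from both. Insufficient digitonin holds P down, whereas excess reduces E and eventually P too. Your study dose will be the one where the two are high and most nearly equal.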